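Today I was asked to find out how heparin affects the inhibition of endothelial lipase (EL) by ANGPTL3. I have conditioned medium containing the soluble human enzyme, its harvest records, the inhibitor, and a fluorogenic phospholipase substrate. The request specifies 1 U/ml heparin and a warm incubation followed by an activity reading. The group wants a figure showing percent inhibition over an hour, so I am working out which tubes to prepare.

My main decision is what to divide by. Untreated EL seems natural, but this heparin dose can reduce the half-life at 37°C from about 25 minutes to about 15. Using fraction remaining = exp(−kt), with k = ln(2)/half-life, I expect a little under half the activity to survive 30 minutes without heparin, and a quarter with it. I could mistake that gap for inhibition, and normalizing to time zero would not close it.

So I need four conditions: no addition, heparin, ANGPTL3, and both. Heparin goes in first, as it prevents inhibition but cannot reverse it. At every time point, I will compute 1 − (activity with ANGPTL3 / activity without) between tubes with identical heparin.

Before starting, I will work out carryover from the harvest records and match it throughout. Around 0.008 U/ml should not disturb ANGPTL3, though I need a heparin-free harvest to check its effect on stability.

The tubes will stay on ice until I move them to 37°C, where ANGPTL3 acts well. I will sample at 0, 5, 10, 20, 30 and 60 minutes and read at room temperature, where decay is much slower. Activity will be the linear slope minus the blank's slope.

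Next I will regress ln(activity) on time, dropping points close to background. The slope gives −k, from which I can compare half-lives within each preparation. For a curved plot, I will interpolate when half the activity remains.

I will also spike an incubated control with heparin just before reading. If its signal drops at once, I should suspect interference. A difference that only builds during incubation means faster inactivation. If ANGPTL3 is completely blocked, both heparin traces should run together below untreated EL.

My expected half-lives have little independent support and no known mechanism, so I will report my own, without extending them to other doses, other lipases, cell-bound EL or animals.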